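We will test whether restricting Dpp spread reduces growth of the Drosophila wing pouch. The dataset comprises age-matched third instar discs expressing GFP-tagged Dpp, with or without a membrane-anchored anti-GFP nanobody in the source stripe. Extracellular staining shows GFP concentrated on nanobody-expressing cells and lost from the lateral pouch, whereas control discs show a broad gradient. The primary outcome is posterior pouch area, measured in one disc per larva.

Such data arise when an anchored binder holds a tagged ligand and deprives distant cells of it. Some compatibly tagged ligands escape capture, which makes an unchanged phenotype misleading and can justify switching to a receptor sink. Here, staining shows both retention on the trap and loss from the target region, so that concern does not apply. We will retain the nanobody design, measure areas blind to genotype, and compare groups with a Mann–Whitney test. We will report the effect size and interpret it as the consequence of restricted Dpp spread.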